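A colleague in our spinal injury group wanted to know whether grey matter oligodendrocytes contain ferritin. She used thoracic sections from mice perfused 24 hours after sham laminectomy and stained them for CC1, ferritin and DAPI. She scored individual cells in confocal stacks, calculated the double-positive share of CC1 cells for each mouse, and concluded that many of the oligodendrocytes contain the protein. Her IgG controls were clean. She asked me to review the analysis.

Most people would begin by treating CC1-positive cells as mature oligodendrocytes, and here that is appropriate. The assumption becomes unsafe in grey matter near a recent contusion, where neurons can take on CC1 labelling within a day. Her mice had sham surgery, so their cords were never contused, and CC1 remains usable in that tissue. Scoring single cells and summarising by animal answers her question. She can report the mean and spread as ferritin positivity in grey matter oligodendrocytes of sham mice, and I would approve the analysis as it stands.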